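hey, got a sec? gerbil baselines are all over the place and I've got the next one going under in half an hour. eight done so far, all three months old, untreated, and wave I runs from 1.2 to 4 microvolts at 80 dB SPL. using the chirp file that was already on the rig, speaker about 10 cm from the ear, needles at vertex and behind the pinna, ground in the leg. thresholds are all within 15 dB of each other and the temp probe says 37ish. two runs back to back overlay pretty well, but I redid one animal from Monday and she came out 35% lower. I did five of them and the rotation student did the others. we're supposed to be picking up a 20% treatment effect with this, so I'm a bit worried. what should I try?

My best bet is needle placement differing between sessions and between the two of you, followed by speaker position. Good back-to-back runs with a 35% change on retest point to the setup more than averaging noise.

For the next animal, have one person do everything, and check these in order:

- Fix the needle sites and depth. Wave I is sensitive to the ear needle, so put it just under the skin over the bulla and photograph it. Aim for impedances below 3 kΩ and within about 1 kΩ of each other.
- Fix the speaker distance and angle with a spacer, keep the pinna clear, and check the level at the ear if you have a microphone. A few dB can change amplitude without obviously changing threshold.
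- Hold her at 37 to 38 °C, and record at the same time after induction.
- Add an 80 dB click at about 21 per second, with 500 to 1000 sweeps. The inherited chirp could be designed for humans, whose longer cochlear delays would make it a poor match for gerbils. Keep recording it for comparison.

To find the cause, record twice untouched, again after the student replaces only the needles, and again after resetting only the speaker. Whichever step moves wave I most is the one to fix. If the click holds steady while the chirp varies, switch to clicks. If you have five minutes now, plot your eight animals by operator and date, and check that you both measure from the first peak to the following trough.

Afterwards, retest three or four animals on separate days, aiming for agreement within about 10 to 15%. If that fails, try a closed sound tube calibrated in the ear. Redo the baselines once the method is settled, compare each animal with her own baseline, and balance operators across groups. A 20% effect may still need more animals, so use the retest spread to set your numbers.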